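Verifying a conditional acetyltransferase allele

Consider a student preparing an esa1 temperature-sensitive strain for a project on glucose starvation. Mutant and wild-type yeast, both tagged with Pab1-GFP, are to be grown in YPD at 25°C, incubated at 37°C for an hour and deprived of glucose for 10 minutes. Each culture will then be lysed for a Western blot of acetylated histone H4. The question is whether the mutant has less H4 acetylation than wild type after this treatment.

The standard hour is appropriate. Such an incubation causes trouble when the measurement is the number of Pab1-GFP stress granules after brief glucose withdrawal, because the heat alone inhibits their formation. Here the measurement is a histone modification in a lysate. No conclusion depends on granules assembling, and the heated wild type accounts for general effects of temperature and starvation on acetylation.

Harvest the cultures at similar densities and with identical timing. Prepare extracts rapidly under denaturing conditions so that acetylation does not change during handling. Probe for acetylated H4 and for total H4, keeping both signals within the linear range of detection. For each sample, divide the acetylated signal by the total signal, then express the mutant's ratio as a fraction of the wild-type ratio. Repeat with independent cultures.

The student should carry out the protocol as written and read a reproducibly lower ratio as loss of Esa1-dependent acetylation under this treatment.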